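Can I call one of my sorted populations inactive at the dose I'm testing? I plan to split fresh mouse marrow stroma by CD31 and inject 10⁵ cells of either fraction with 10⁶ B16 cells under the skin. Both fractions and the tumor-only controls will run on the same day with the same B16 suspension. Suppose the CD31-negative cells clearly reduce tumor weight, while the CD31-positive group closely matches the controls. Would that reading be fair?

**Best answer:** Yes, it would. The null result to distrust in this assay is one obtained with a lot of stroma. Fresh marrow stroma restrains subcutaneous B16 at one cell per ten tumor cells, has only a slight effect at equal numbers, and looks much like no treatment at two per tumor cell. Experience differs between labs, so someone with a null at that high ratio should check low and high doses against tumor-only mice before dismissing the cells.

You are already at one per ten, however, and your CD31-negative fraction would be suppressing growth at that very dose, side by side with the other fraction. That matched comparison shows that your mice, tumor cells and readout can detect suppression. You don't need a dose series to support a statement about this dose.

Show all three groups with their variability, and compare the two fractions directly. Then write that CD31-positive cells had no detectable effect at one per ten while CD31-negative cells suppressed growth, and take the negative fraction forward.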